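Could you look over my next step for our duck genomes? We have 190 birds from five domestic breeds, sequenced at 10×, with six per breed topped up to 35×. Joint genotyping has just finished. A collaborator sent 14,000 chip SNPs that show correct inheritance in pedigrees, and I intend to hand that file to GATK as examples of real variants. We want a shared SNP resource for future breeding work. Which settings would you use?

The most important choice is which of those SNPs you hand over. Correct inheritance on a chip does not guarantee good mapping or strand balance in your libraries. Variant quality score recalibration (VQSR) takes the positions from your collaborator but the annotations from your calls. Poorly sequenced markers therefore become examples of good variants. At 99.9% sensitivity, only about 14 of 14,000 truth sites may fail, so the threshold sinks to accommodate the other bad ones and lets errors through across the genome.

Begin by subsetting your raw joint VCF to the chip positions, preserving the annotations. Exclude each record with QD < 2, FS > 60, MQ < 40 or SOR > 3. Inspect histograms to make sure those limits are sensible, and note how many records are left.

Pass this cleaned file to VariantRecalibrator with training=true, truth=true and prior=13. That prior expresses 95% confidence through Q = −10 log10(1 − p). Do not keep the original file as a second truth resource, or the problem returns.

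Use the complete raw callset as input, with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff as starting annotations. Then run ApplyVQSR at 99.9.

The benefit is not well established across species, so test it in your ducks. Produce alternatives using hard filters alone and VQSR with the original file, and remove the SNPs that all three methods accept. For a benchmark, hard-filter the deep birds' SNPs and require no missing genotypes and at least two copies of the minor allele. Skip the 20% heterozygosity ceiling used for inbred lines.

Compare each remainder with this admittedly imperfect benchmark by principal component analysis and linkage disequilibrium decay. Smeared breed clusters or unusually rapid decay point to false positives, in which case you should try a stricter tranche.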